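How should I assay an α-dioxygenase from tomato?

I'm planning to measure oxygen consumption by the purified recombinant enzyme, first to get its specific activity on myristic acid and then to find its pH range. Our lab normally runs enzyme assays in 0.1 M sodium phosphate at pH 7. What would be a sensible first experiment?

Compare initial rates in your phosphate and 0.1 M Tris–HCl, both at pH 7, with everything else identical. A clearly lower phosphate rate means buffer choice affects your assay.

The purified cyanobacterial homologues CalDOX and LepDOX are much slower in 0.1 M phosphate than in acetate or Tris at equal pH. Davies universal buffer also collapses their pH 6–9 plateau to weak activity at pH 7 only. Your tomato enzyme may respond differently, which is the reason for comparing. Start with Tris–HCl at pH 7 as your default, and map the range in separate acetate, Tris and glycine buffers.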